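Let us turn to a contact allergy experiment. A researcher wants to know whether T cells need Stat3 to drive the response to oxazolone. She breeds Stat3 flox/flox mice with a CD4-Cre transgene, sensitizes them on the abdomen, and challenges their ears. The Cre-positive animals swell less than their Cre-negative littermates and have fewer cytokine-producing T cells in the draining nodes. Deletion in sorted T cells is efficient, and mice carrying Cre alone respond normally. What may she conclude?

Some of you will hesitate, because keratinocytes use Stat3 as well, and you have heard of a T cell driver that deletes in skin. That driver is the OX40, or Tnfrsf4, knock-in. It recombines across much of the normal epidermis and in hair follicles, so an intact floxed mouse must be presumed mutant in both compartments. With that line, she would need to put mutant marrow or purified T cells into Cre-negative hosts before crediting the T cells.

Now look at which mouse she bred. It carries CD4-Cre, a separate construct with different regulatory sequences. The epidermal activity belongs to the OX40 knock-in, and it gives us no reason to distrust every T cell driver.

So she can read her littermate comparison in the usual way. She has verified deletion and excluded an effect of Cre alone, and the result supports a requirement for Stat3 in T cells. She should say T cells in general, because CD4-Cre acts in the thymus at the double-positive stage and affects both CD4 and CD8 lineages. She can write this up without building chimeras.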